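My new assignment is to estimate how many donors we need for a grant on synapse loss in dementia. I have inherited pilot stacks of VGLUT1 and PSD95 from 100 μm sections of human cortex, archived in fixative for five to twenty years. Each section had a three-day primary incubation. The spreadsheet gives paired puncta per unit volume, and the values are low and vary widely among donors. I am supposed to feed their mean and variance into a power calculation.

First I must check the stacks for dim centers and, if I find them, restain spare sections with repeated fresh primary. One incubation can leave long-fixed tissue unlabeled inside, so my sample size could reflect staining variability.

I would reduce autofluorescence with 18–24 hours of ultraviolet light, then run three 72-hour primary rounds at 1:200 and two two-hour secondary rounds, without retrieval or clearing. Evidence at this thickness is sparse, so I will confirm even labeling across depth, especially in the longest-fixed brain, before recounting puncta and calculating power.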